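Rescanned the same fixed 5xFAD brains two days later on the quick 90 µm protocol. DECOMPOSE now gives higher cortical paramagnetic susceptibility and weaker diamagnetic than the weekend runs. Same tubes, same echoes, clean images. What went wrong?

Probably nothing went wrong with the brains. Assuming the weekend runs were finer, my best bet is voxel size. In fixed amyloid-bearing cortex, coarser voxels tend to weaken the diamagnetic component and raise the paramagnetic one, so identical tissue can seem to hold less amyloid and more iron. DECOMPOSE fits each voxel's signal using the magnitude decay and the QSM at each echo, and both depend on resolution. Most plaques are mainly diamagnetic and smaller than a 90 µm voxel, so they blur into their surroundings and their fields are poorly sampled. The fit may also misassign the added dephasing, though that part is uncertain.

Temperature comes next. A quick scan may catch a brain still cold from the fridge, whereas a weekend run gives it hours to warm. Paramagnetic susceptibility scales inversely with absolute temperature, so it is about 6% higher at 4 °C than at 21 °C, and relaxation changes too. The third candidate is processing. Mask erosion and background filters specified in voxels change physical size at 90 µm, and a shifted reference can push one component up and the other down.

You can test this without scanning. Crop the weekend k-space to 90 µm at the same field of view for two or three brains, rerun the whole pipeline, and compare identical cortical regions, staying clear of the surface and vessels. Downsampling the finished maps won't do, because the fit is nonlinear. First confirm the voxel size in the header, match the filter sizes in millimetres, and use the same reference region.

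If the cropped data reproduce the shift, resolution explains it. If they don't, leave one tube at room temperature for two to three hours, let it settle in the bore for half an hour, and repeat the quick scan with a temperature probe attached. A return towards the weekend values points to temperature. Also check whether the quick protocol shortens TR or changes the flip angle, which can reweight the water pools despite identical echoes.

Keep the weekend runs as your main dataset and avoid pooling the two protocols, as there is no general correction factor. The quick one will miss most individual plaques, but may still serve for regional group comparisons if it ranks the brains similarly and you use it for every animal.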